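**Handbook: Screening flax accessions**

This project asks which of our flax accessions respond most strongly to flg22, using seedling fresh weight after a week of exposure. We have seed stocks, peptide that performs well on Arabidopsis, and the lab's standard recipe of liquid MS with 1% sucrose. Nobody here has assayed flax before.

1. First test 0% and 1% sucrose, each with water or 5 µM flg22. Sucrose can conceal inhibition in poppy, and flax needs its own check. Responsive Arabidopsis only verifies the peptide.
2. Keep MS strength and medium replacement identical, so that sugar alone distinguishes the media.
3. Weigh at least eight seedlings per treatment and repeat independently, because weights vary.
4. Calculate 100 × (1 − mean treated weight / mean mock weight) per accession, medium and run, because baselines differ.
5. Screen in whichever medium gives healthy controls and repeatable inhibition, to avoid mislabelling responsive accessions.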